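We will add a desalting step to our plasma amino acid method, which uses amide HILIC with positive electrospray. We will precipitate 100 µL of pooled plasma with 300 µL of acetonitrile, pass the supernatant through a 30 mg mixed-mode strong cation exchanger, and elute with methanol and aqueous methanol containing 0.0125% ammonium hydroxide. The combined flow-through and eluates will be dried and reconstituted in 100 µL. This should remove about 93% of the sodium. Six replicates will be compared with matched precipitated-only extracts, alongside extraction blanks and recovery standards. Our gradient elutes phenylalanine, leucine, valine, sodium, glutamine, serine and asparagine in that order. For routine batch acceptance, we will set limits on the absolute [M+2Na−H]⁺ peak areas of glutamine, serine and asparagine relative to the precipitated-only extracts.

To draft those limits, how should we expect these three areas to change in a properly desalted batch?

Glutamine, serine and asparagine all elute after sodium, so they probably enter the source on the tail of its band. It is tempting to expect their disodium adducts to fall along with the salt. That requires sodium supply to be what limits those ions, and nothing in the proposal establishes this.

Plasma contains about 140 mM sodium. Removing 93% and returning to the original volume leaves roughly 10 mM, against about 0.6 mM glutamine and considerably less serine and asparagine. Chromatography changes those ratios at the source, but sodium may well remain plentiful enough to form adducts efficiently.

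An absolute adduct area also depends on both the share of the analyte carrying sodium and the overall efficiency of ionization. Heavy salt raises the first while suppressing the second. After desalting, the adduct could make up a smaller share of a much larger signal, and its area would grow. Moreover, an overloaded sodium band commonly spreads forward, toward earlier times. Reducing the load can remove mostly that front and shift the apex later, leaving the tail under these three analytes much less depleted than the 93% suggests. Any such shift is uncertain, though, and the prediction does not depend on it. The useful question is which compounds have the most signal to regain. Less polar amino acids such as phenylalanine and leucine tend to resist suppression, so their adducts may simply decline with the sodium supply. Valine is intermediate and may change little. Glutamine, serine and asparagine are very polar and follow the salt into the source, making them the likeliest to be held down by suppression in the untreated extract.

With enough sodium left to form adducts, I would expect all three areas probably to increase after proper desalting. A limit demanding a reduction could reject a good batch and accept one with poor recovery, so write the provisional limits to accommodate a rise. Let the six matched replicates determine how large it is for each compound. Keep the recovery standards in routine batches, and confirm sodium removal from its own cluster signal, since adduct area does not track it proportionally.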